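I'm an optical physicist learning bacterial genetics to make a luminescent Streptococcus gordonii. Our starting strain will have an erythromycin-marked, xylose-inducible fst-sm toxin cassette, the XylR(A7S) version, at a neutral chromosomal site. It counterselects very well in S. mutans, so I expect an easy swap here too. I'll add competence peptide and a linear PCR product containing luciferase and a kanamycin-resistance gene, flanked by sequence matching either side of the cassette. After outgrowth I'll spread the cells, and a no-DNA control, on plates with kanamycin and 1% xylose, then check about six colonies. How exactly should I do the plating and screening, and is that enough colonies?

Will the toxin work as well in S. gordonii? I can't assume so. Xylose uptake, repression and toxin sensitivity can differ between species. But does this swap depend on it? No, because the incoming DNA carries kanamycin resistance. Cells that merely escape the toxin still face kanamycin. Weak counterselection should cost you little.

Could the fragment land elsewhere? That is uncommon for linear DNA with good homologous flanks. A double crossover should remove the toxin and erythromycin marker together. Could xylose kill correct recombinants? They have lost the toxin gene, and outgrowth lets the chromosomes segregate.

What about kanamycin background? Streptococci tolerate low doses naturally, so an E. coli recipe would be too weak. Your no-DNA plate will reveal any such background.

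How would I plate? I would use the S. gordonii competence peptide, then allow about two hours of growth without selection after adding DNA. I would use brain heart infusion agar with 1% xylose and your strain's usual kanamycin dose, commonly 500 to 1,000 micrograms per milliliter. I would spread 100 microliters each of undiluted, tenfold and hundredfold diluted culture. The control gets the same treatment. I would incubate at 37 degrees in 5% carbon dioxide for one to two days. The control should be blank or nearly so.

How would I screen? I would restreak six separate colonies on kanamycin, since streptococcal chains can mix genotypes. Then I would patch single colonies onto erythromycin and keep the sensitive ones. I would run PCR across both junctions, with one primer outside each homology arm. Finally I would measure light from growing cultures, adding substrate if your luciferase needs it.

Are six enough? I expect most to be correct. Even if only half were, six would include a correct one about 98% of the time. I am confident you can go ahead as planned.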